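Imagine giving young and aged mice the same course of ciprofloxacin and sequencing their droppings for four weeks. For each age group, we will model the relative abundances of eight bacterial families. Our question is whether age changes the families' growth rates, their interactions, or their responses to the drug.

Before crediting age with a growth difference, measure total bacteria. Log-ratio Lotka-Volterra models assume that total holds still. When it fluctuates widely, their growth rates can part company entirely with absolute-abundance estimates, while interactions and drug responses fare better. That pattern awaits confirmation beyond one mouse dataset.

For each age group, scale load to a mean of one and find its variance. Our rule of thumb says to leave growth unread at about 1 or more. However low it is, compare ages only on parameters that stay put across mouse subsets and penalties, and that match an absolute fit expressed against the same reference family.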